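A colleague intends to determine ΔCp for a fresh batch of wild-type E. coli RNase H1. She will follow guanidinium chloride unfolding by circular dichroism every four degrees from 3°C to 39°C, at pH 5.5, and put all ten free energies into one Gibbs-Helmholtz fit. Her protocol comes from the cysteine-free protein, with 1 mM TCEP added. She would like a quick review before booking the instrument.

Keep the measurements, but change the fit. TCEP does not make the wild type behave like the cysteine-free protein: with C63 present, apparent ΔG stops falling below 15°C. The values at 3, 7 and 11°C will therefore make the curve too shallow and pull ΔCp down.

Fit the seven temperatures from 15°C to 39°C, and show the coldest three separately. This trimming has precedent, though no head-to-head test of accuracy, and fewer points define the bend less tightly. Quote the seven-point ΔCp together with the change on restoring all ten.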